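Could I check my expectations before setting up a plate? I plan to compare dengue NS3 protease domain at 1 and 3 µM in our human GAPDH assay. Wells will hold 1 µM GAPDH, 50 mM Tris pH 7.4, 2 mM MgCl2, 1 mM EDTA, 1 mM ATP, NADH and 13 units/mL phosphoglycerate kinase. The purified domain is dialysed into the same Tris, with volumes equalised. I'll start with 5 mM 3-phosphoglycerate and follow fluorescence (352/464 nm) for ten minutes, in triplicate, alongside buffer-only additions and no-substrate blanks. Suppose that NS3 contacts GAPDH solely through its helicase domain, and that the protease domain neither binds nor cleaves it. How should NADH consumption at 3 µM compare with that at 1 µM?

Let's follow a GAPDH molecule into the well. While we set up, it sits in Tris near neutral pH with NADH, waiting for substrate. The protease domain bumps into it but, on our assumption, neither sticks nor cuts. Because we have matched buffer and volume, its surroundings are otherwise the same at both doses. When we add 3-phosphoglycerate, the kinase supplies 1,3-bisphosphoglycerate, and GAPDH starts oxidising NADH.

Could the extra protein alone slow it down or dim the signal? At roughly 20 kDa, 3 µM protease is about 0.06 mg/mL, whereas crowding and viscosity matter at tens of mg/mL. Even if each molecule captured one ATP or NADH, it would remove only 3 µM, against 1 mM ATP and presumably tens to hundreds of micromolar NADH. This domain also lacks the helicase's ATPase site, and protein barely absorbs at 352 nm. We have no plausible route to an appreciable effect, and the no-substrate blanks would reveal an optical offset.

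We should also ask whether GAPDH is still working when we look. At 1 µM, a fully active preparation could consume roughly millimolar NADH per minute, although limited substrate supply or partial oxidation of its catalytic cysteine could slow that considerably. It may therefore finish within seconds and spend most of our ten minutes idle. That would not create a difference between doses, but it would make their agreement uninformative. One buffer-only well will tell us whether we need to dilute GAPDH to capture an initial slope.

We should expect essentially the same NADH consumption at 3 µM as at 1 µM, with both matching the buffer-only addition within experimental scatter. The traces should overlap, with no dose-dependent inhibition, and we should compare their early slopes, before NADH runs low.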